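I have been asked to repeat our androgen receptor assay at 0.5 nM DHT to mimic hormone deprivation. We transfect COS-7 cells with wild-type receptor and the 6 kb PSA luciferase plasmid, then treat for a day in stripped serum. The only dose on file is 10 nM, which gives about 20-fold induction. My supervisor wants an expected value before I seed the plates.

My estimate is 1- to 2-fold, possibly nothing detectable. DHT's subnanomolar affinity tempts me to predict much more, but the promoter shapes the curve, and in these cells PSA can gain nearly all its response above 1 nM. A reporter with two hormone response elements and a TATA box should suit this question better. I'll pilot both with vehicle and 0.1, 0.5, 1, 3 and 10 nM DHT. Findings vary between labs, so I need to see where our own PSA curve rises before committing to that dose.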